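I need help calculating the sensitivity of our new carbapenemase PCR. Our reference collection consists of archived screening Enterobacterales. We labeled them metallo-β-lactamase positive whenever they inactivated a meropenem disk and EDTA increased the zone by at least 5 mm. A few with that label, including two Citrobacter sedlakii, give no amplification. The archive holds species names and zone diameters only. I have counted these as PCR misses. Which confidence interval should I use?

A Wilson interval will do, but your denominator matters more. Some reference positives may lack a metallo-β-lactamase (MBL). With the mCIM's large inoculum, chromosomal SED-1 in *C. sedlakii* can inactivate meropenem, and EDTA may reverse this by harming the cells. Counting such isolates would understate sensitivity. Support for this artifact is limited, so each label needs checking.

Measure carbapenem and ceftazidime-avibactam MICs and obtain independent gene results across the collection. Keep the label wherever resistance and genotype agree with it.

For the remainder, repeat the mCIM with imipenem and imipenem-relebactam, including serine and MBL controls. A zone that returns with relebactam supports serine activity, although no cutoff is validated. Sequence whatever remains unexplained.

Above all, do not discard isolates just because they have low MICs, are ceftazidime-avibactam susceptible and fail a second PCR. IMP-27 producers can fit that description, and removing them would hide real misses.

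Then calculate sensitivity as confirmed MBL producers detected divided by all confirmed MBL producers. Report reclassified and unresolved isolates separately.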